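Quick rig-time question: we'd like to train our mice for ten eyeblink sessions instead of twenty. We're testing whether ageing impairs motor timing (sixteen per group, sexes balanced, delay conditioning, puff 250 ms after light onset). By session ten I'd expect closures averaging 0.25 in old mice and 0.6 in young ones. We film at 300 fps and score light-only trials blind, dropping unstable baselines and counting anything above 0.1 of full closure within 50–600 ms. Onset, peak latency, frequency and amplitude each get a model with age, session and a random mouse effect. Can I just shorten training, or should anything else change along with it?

The light can provoke a small reflex squint as well as act as a cue, but your 50 ms cutoff limits that contribution. The puff causes its own blink, which light-only trials avoid. Dropping unstable baselines handles partly closed eyes, and 300 fps gives ample resolution.

The 0.1 threshold does more than detect responses, though, if its crossing also marks onset. It sits at 40 percent of an old mouse's expected closure and only 17 percent of a young one's. Imagine both lids starting at the same instant and rising linearly to their peaks over 200 ms. The young mouse crosses after about 33 ms and the old mouse after 80 ms. You would report a delay of nearly 50 ms between animals with identical timing. The threshold also discards more of the old animals' small responses, lowering their apparent frequency and leaving a selected subset for the latency analysis. Blind scoring cannot prevent this, and your model would assign it to age.

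Stopping at ten sessions also has a second effect, because it may catch the groups at different stages of learning. Peak latency is unaffected by simple scaling, but it is noisier in small responses and can shift as learning proceeds. Slower acquisition could therefore look like poorer timing. Twenty sessions might narrow the gap, but old mice may plateau lower, so the extra rig time would not guarantee a fair comparison.

I'd shorten to ten and make two analysis changes. First, define onset relative to each response's own size, for example by extrapolating its 20 to 80 percent rise back to baseline. Second, compare onset and peak latency across ages on trials of overlapping amplitude, keeping the mouse effect and drawing on the young animals' earlier sessions for overlap. If the age difference survives, it supports a timing deficit at this stage of training. If it disappears, report weaker or more slowly acquired responses, without claiming that timing itself is impaired.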